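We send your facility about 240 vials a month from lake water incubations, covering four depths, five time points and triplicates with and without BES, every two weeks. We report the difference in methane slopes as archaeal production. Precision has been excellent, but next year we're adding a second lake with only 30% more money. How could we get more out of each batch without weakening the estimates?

You can afford both lakes, but first I'd stop reporting the slope difference as archaeal production. BES can itself stimulate methane production in lit, oxygenated lake water, sometimes by more than the whole untreated rate. Both this and incomplete inhibition make the subtraction underestimate methanogens, however good the precision. Report the net effect of BES alongside both raw slopes, and check old runs for faster gains with BES, though equal slopes could also hide stimulation. It varies between lakes and dates, so no fixed correction works.

To save money, move most of the vials to the start and end of each incubation, since the middle points contribute little to a linear slope. For each depth and treatment, use four at the start, one midway and four at the end. Nine vials then give slightly better slope precision than your current fifteen, assuming independent vials with similar scatter. Both lakes, at four depths every two weeks, would need 288 a month, against the roughly 312 you could afford at the same price per vial.

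Before switching, refit your existing runs using only the endpoints and look for lags or plateaus. Wherever there is curvature, shorten the incubation or keep three time points in triplicate, which costs the same and raises the standard error by about 12% over your present design. Run the full series once at the new lake, too.

I'd spend the remainder first on mcrA genes and transcripts from untreated bottles at the start and end of selected runs. Expression plus a decrease under BES supports an archaeal contribution, without fixing its size. Once for each lake, incubate 0.2 µm filtered water with and without BES under your usual lighting, with triplicates at the start and end. That takes 24 vials in all, and checks only for abiotic production. In later months, use that allowance for dark bottles with and without BES, a dose series and a carbon-13 substrate comparison.

If the extra money must also cover travel or more RNA work, drop the midpoint once linearity is established, bringing the routine total to 256. You could also sample monthly at any depth that changes little between visits. Where both treatments consistently start at the same concentration, sharing their initial vials saves another 64 a month.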